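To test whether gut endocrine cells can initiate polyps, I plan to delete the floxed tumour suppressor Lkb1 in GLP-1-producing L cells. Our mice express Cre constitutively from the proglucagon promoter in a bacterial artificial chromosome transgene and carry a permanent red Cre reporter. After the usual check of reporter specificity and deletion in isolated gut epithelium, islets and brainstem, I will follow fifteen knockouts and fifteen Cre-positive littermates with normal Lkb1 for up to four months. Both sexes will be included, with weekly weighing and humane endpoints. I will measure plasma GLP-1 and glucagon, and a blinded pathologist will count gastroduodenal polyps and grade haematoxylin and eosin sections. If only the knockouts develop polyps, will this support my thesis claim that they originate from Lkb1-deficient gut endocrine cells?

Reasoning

Proglucagon is also expressed in pancreatic alpha cells and brainstem neurons, so deletion could alter hormones or feeding. Your tissue checks, weights and plasma measurements would reveal much of that, and metabolic changes alone are unlikely to produce focal polyps. L cells also release the growth factor GLP-2, but an excess should mainly thicken the mucosa diffusely, which your pathologist can distinguish. Toxicity from Cre itself is covered by your Cre-positive littermates.

The harder issue is that constitutive Cre records a cell's whole history. Brief transgene activity in an embryonic precursor deletes Lkb1 in all its descendants, whether or not they ever make GLP-1. If these include a few gut fibroblasts or smooth muscle cells, your specificity check will miss them, because isolating epithelium discards those layers.

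That matters particularly for this gene, since Lkb1 loss in gut mesenchyme is sufficient to cause Peutz-Jeghers-type polyps, with mutant stroma driving overgrowth of genetically normal epithelium. A rare stromal population could therefore expand and produce polyps only in your knockouts, exactly as your hypothesis predicts. The location adds to my concern, because L cells are most plentiful in the ileum and colon, whereas stromally driven polyps favour the stomach and pyloric region. Haematoxylin and eosin will show the architecture without identifying which cells lost Lkb1. I cannot be sure that your transgene marks mesenchyme, but I am confident that the present design cannot exclude it.

Polyps confined to knockouts would therefore not establish an endocrine origin. Keep the cohort, but examine the red reporter in full-thickness sections of polyps and normal gut, including controls, co-stained for E-cadherin, chromogranin A, vimentin and smooth muscle actin. Then test for the deleted allele in separately microdissected polyp stroma and epithelium. Deletion confined to the epithelial endocrine lineage would support your thesis, whereas red, Lkb1-deleted stroma would limit your claim to polyps arising from Lkb1 loss in a proglucagon-Cre-marked lineage.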